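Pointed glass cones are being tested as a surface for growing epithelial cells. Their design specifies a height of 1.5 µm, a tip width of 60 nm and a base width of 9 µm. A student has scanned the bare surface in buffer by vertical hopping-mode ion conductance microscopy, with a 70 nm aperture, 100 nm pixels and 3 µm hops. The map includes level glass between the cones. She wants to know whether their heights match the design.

The pipette descends until a nearby surface restricts its current to the setpoint. The recorded position is therefore z = h + d, where h is the local surface height and d is the stopping gap. This relation fails when a tiny apex sits on walls only a few degrees from vertical. Such walls hardly restrict current, so the pipette can pass the entire feature and stop near the substrate.

For these cones, the angle from vertical is arctan[(base width − tip width)/(2H)], with H the cone height. Substitution gives arctan[(9 − 0.06)/3], or about 71°. The 9 µm base thus makes the flanks rise only 19° from horizontal. They face the aperture and will stop the pipette all the way up.

The student can use her vertical scan as usual. She should fit a plane to the level glass, subtract it, and read each cone's maximum. Because d is similar on cone and floor, it largely cancels. The nearest pixel lies within about 70 nm of the summit, so sampling costs at most roughly 70 × tan 19°, or 25 nm, which is small beside 1.5 µm.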